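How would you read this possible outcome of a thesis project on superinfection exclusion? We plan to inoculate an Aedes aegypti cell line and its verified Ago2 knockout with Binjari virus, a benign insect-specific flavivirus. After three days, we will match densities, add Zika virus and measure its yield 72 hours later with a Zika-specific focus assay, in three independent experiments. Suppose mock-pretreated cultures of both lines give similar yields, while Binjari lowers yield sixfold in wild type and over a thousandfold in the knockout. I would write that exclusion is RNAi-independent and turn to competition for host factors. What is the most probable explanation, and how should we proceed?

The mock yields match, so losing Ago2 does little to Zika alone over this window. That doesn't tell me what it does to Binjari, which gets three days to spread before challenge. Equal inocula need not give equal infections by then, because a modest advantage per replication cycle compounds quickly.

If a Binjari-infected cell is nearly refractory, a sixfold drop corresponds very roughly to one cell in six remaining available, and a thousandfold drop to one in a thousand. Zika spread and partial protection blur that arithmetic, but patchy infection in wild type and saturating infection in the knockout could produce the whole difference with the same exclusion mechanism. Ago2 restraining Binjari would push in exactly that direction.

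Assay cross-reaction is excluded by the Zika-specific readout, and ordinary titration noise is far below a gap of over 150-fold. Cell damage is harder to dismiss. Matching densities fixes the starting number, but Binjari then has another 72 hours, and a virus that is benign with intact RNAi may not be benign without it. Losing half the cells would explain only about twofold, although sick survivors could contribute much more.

How much more? Zika needs several rounds of replication over 72 hours, so poor output per cell compounds. A sixfold shortfall in each of three rounds would give about two hundredfold, enough for the whole gap. And the saturating infection I just invoked is the very condition likeliest to make cells sick.

What exposes this design is six days of acute infection in a line missing a main antiviral defence, with densities matched only halfway through. Binjari's reputation as benign cannot be carried over to such cells. The timing comes from limited experimental evidence: damage in RNAi-deficient cells can begin around days three to four and be severe by day seven, which spans your Zika window.

So the extra suppression most probably reflects Binjari damaging the knockout, though that is untested. I would write that Ago2's role is unresolved. Failing cells would yield little Zika even if they had lost normal exclusion entirely, so the result cannot establish RNAi independence.

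Before pursuing host factors, follow both lines with Binjari alone through day six, including the density adjustment, using microscopy and a viability assay against each line's own mock. Compare exclusion only between similarly healthy cultures. If both lines stay comparably well through harvest, the worry recedes and your comparison becomes informative about Ago2.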